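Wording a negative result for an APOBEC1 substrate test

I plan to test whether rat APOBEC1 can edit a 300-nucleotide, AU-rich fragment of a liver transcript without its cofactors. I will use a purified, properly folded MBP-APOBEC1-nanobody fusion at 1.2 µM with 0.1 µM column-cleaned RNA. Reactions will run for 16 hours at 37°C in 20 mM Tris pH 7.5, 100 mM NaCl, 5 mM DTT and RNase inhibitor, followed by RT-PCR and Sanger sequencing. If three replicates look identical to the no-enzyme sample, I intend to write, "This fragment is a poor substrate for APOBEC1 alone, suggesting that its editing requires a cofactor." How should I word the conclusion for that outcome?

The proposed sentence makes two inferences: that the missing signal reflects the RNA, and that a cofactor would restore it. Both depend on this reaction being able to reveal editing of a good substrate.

Has this purified enzyme ever been shown to edit anything in this buffer? Nothing stated says so. Folding establishes structure, and activity in cells would involve partners that are absent here. The design assumes that 100 mM NaCl is harmless because it is commonplace, and general reasoning gives little warning of an exception.

Limited experimental evidence on this fusion supplies what deduction cannot. Its editing tends to fall below Sanger detection at that salt level, despite excess enzyme and overnight incubation, whereas about 20 mM permits it. Weaker RNA binding is a possible but untested cause. Findings vary among laboratories, so inhibition is probable and should be checked with this preparation. Three blank replicates could all reflect the buffer, and none tests a cofactor.

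Write, "No editing was detected at 100 mM NaCl, a probably inhibitory condition, so substrate quality and cofactor dependence remain undetermined." Retest first at about 20 mM final NaCl and 37°C, allowing for salt in the enzyme stock. Check the suspected inhibition by running a known editable RNA at both salt levels.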